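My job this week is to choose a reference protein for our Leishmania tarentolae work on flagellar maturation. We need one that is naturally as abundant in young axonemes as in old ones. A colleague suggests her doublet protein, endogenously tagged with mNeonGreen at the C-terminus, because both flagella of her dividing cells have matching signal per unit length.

Could the construct have produced that match? Late proteins in T. brucei can lose their old-flagellum bias when tagged at this end, yet still decorate the axoneme. Swapping out the 3′ untranslated region or upsetting protein contacts might explain it. This doesn't always happen in Leishmania, but her images cannot tell me either way.

Before adopting the reference, I'll put the same fluorophore on the N-terminus, leave the downstream sequence intact, and repeat her measurement. Another match would support her candidate. Brighter old flagella would put it on hold until antibody staining of unmodified cells settles the matter.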